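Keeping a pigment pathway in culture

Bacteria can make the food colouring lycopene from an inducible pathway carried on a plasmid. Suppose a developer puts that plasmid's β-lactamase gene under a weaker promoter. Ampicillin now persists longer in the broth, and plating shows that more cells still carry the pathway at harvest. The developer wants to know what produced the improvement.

Longer selection can be credited only after comparing both plasmids in induced cultures without ampicillin, because a weaker marker also costs less to make. Calculate the gain in the fraction of carriers, new minus original, with and without drug. If the gain shrinks without ampicillin, selection contributes. If it stays the same, selection is not the explanation, and lower burden is likelier, though unproven, however expensive the pathway seems by comparison. Evidence for burden comes from reduced marker translation in T7 protein production, so a promoter change in a pigment strain needs its own check.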